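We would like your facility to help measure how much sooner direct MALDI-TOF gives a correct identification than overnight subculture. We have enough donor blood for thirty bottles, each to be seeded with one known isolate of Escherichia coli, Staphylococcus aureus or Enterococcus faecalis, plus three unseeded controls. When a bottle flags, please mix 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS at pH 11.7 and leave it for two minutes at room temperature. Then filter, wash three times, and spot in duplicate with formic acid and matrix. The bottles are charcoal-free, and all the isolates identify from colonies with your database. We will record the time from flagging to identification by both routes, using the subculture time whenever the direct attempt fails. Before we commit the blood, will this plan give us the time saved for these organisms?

Direct identification depends on removing blood proteins while keeping enough bacteria to give a spectrum. Detergent at pH 11.7 lyses blood cells readily, so the concern is whether it also breaks the bacteria and lets their proteins wash through the filter. The exposure is only two minutes at room temperature, and Brij 97 is a mild, nonionic detergent. Staphylococcus aureus and Enterococcus faecalis have thick walls, while the outer membrane of Escherichia coli gives it considerable protection against detergents. Some loss of viability would be harmless, since the instrument needs retained protein rather than living cells. Fragile, readily autolysing species would deserve more caution, but none is included.

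The amount of material should also be adequate. Bottles containing these organisms typically flag at around a hundred million cells per millilitre or more, leaving room for losses during washing. Formic acid helps release proteins from the two Gram-positive species, and duplicate spots cover an occasional poor deposit. There is no charcoal to foul the filter or spectra, and successful identification from colonies rules out a gap in the database.

Could the comparison exaggerate the saving? It would if only successful direct attempts were timed. Here a failure takes the subculture time and contributes a saving of zero, so difficult bottles remain in the average. Both clocks start at the same flag, each bottle serves as its own comparison, and the known isolate allows a wrong name to be recognised as a failure. The unseeded bottles provide a check on contamination from the blood or handling.

Thirty bottles will give only rough success rates for each species, and the result will describe seeded, single-organism cultures under this facility's working hours. Those limits suit the question, because a difference between a short preparation and overnight growth should be easy to measure. A few direct attempts may fail, most plausibly among the Gram-positive bottles, but the plan is very likely to give a sound estimate of the time saved. The blood can be committed and the protocol run as written.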